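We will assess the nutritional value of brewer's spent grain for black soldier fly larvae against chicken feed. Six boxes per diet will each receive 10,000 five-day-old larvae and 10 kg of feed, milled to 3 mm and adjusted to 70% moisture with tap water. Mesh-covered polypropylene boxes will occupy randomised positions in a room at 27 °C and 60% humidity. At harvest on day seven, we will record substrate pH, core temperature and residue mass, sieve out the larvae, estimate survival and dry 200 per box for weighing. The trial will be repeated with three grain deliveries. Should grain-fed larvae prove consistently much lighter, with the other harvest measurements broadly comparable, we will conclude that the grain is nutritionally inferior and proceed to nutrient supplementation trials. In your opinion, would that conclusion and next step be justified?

Lighter larvae would show that spent grain performs worse in these boxes. Attributing that to nutrition requires that the two diets also provided similarly tolerable living conditions throughout the week.

Some alternatives are easily set aside. Randomised positions deal with room gradients, three deliveries guard against one poor batch, and dry weighing removes differences in larval water content. Survival estimates would expose major differences in crowding. Equal feed mass at equal moisture supplies equal dry matter, and poor digestibility of the fibrous husks would itself count as nutritional inferiority. Equal moisture does not guarantee equal free water or aeration, although common milling narrows the physical differences somewhat.

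The more serious gap is that temperature and pH are recorded only at harvest. Ten kilograms of wet feed containing 10,000 larvae can heat itself far above room temperature, plausibly beyond 40 °C as a rough estimate. The timing and height of that peak depend on the substrate and its microbes. Spent grain could heat or sour early, suppress feeding for several days, and then settle by day seven. Alternatively, starchy chicken feed could warm into a favourable range sooner and accelerate growth. Either history could produce a large weight difference with similar survival and similar final readings. Because it would arise from the materials and box size, it could recur with every delivery.

Spent grain may well be the poorer food, given its high fibre and depleted starch. However, the proposed measurements cannot show how much of the deficit that explains, and supplements could alter heating too, prolonging the confusion.

The conclusion therefore carries a real, probably moderate, risk of mistaking a rearing effect for a nutritional one. Log core temperature continuously and check pH daily in both diets. If these histories are comparable, proceed to supplementation with reasonable confidence. If they diverge, first confirm the weight gap in shallow, temperature-matched portions at the same feed allowance per larva.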